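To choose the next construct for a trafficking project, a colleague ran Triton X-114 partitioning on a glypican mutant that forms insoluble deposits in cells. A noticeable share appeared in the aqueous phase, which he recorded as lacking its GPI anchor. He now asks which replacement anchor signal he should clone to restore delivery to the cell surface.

Reading aqueous protein as unanchored is customary, but anchored aggregates can stay there too, so the signal may need no replacement. Before cloning, denature fresh lysate in 3 M guanidine ahead of any separation. Dilute to about 0.5 M with Triton X-114 buffer, separate, remove the aqueous layer, and dilute the detergent phase twelvefold, because 0.5 M can still block the anchor-cleaving enzyme PIPLC. Then test for PIPLC-dependent loss from detergent. Evidence for this qualitative method is limited, so include a known anchored control. If the mutant now enters detergent and is released, investigate folding first.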